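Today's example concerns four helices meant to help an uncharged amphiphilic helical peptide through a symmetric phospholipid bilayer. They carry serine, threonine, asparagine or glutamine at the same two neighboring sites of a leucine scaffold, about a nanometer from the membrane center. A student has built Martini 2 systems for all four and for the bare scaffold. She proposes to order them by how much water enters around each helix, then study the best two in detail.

Before accepting a water ranking, ask whether the candidates differ in the depth of their polar residues. When they do, hydration favors intermediate positions and undervalues central ones, which assist crossing by depleting lipid tails while admitting little water. You would then give priority to a tail count in a thin central slab.

Here, every substitution occupies the same sites at the same depth. What changes is the type of residue, and water penetration is a sensible guide to how strongly each type disturbs the membrane. Her plan is appropriate, so let us carry it out.

Begin by simulating all five systems in identical bilayers for a microsecond or longer, with independent replicas. Confirm that each helix remains transmembrane, and discard any that does not.

Next, draw a cylinder around the helix with a radius of 2.5 nm, reaching 2.0 nm above and below the membrane center. Count the water beads inside it in each frame, and call the average W. The score is W for the design minus W for the bare scaffold. Because the sites lie to one side of the center, examine the two leaflets separately too.

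Now sort the scores from highest to lowest. Set the gaps beside the variation among replicas, since small differences may be noise. If second and third place overlap, sample longer or keep both. Otherwise, the two wettest go forward.

Finish with free-energy calculations on those candidates. This matters because simple screens have worked unevenly from lab to lab, and because water says nothing about direct attraction between helix and peptide. She can calculate the crossing barriers themselves or, more cheaply, the free energy of the peptide's transmembrane state minus that of its adsorbed state. That difference tracks the barrier as long as she keeps the same crossing peptide throughout.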